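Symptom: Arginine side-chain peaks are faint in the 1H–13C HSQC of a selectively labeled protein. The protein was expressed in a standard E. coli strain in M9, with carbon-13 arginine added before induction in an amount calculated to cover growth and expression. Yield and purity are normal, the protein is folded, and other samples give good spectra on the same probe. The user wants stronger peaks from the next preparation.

In cells that can make arginine, label incorporation is a sigmoidal function of the concentration supplied. It stays low up to roughly 40 mg/L, then rises steeply to over 85% at 80–120 mg/L. A biomass calculation typically suggests 30–50 mg/L and relies on feedback inhibition to exclude unlabeled arginine. That is about half of what is needed, even in medium containing glucose and ammonium.

**Confirm the cause.**

1. Record a matching HSQC of concentrated unlabeled protein.
2. Divide labeled by reference heights for the natural-abundance methyl peaks. Their mean, s, corrects for concentration and scan count.
3. Find the same ratio, R, for each arginine Cδ–Hδ peak near 43.5 and 3.1 ppm, omitting reference peaks near the noise. Deuteration at β and γ moves the carbon shift by about −0.2 ppm.
4. Average 0.011 × R/s across residues, where 0.011 is the natural abundance of carbon-13. This fraction is approximate, since deuteration can inflate heights.

**Correct the preparation.**

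1. Raise free arginine to 80 mg/L, or 100–120 mg/L for margin. This matters most. When label is short, cut the volume and hold the concentration.
2. Weigh 1.2 times as much if using the hydrochloride. Convert a trifluoroacetate salt by cation exchange, eluting with dilute ammonia.
3. Add the label at OD600 0.6, induce 30 minutes afterward, and express for about three hours at 37 °C.

**Check the result.**

These doses have limited support and have not worked uniformly across labs, so repeat the measurement. If labeling remains weak, or you use another strain, D2O, higher density or longer induction, fit a sigmoid to small cultures spanning 40–160 mg/L. Select the lowest plateau dose. Do not carry this threshold over to auxotrophs, cell-free systems or eukaryotic hosts.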